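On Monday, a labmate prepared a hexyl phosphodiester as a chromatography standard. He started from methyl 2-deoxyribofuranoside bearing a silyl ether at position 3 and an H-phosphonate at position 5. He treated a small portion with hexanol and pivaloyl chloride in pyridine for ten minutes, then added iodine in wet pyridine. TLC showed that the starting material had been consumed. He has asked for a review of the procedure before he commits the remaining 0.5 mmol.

His procedure is appropriate, and he should keep pyridine. The solvent becomes a concern when a reactive sugar carries its H-phosphonate at the anomeric position. Activation then creates a leaving group that pyridine can replace, producing an N-glycosyl pyridinium salt, and both stages are better run in 2,6-lutidine. Here the phosphorus is at position 5, while the anomeric centre is a methyl glycoside that is stable to these conditions. Changing the solvent would only slow the coupling.

He can run the larger batch in the ordinary way.

1. Evaporate the H-phosphonate salt from dry pyridine two or three times, because residual water consumes the activator.
2. Take it up in about 5 mL of dry pyridine under inert gas, and add hexanol in the same proportion as before.
3. Introduce about three equivalents of pivaloyl chloride dropwise at room temperature.
4. Check by TLC or ³¹P NMR after five to ten minutes. Continue promptly once the monoester has gone, since long contact with excess activator encourages side reactions.
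5. Add 1.5–2 equivalents of iodine in 98:2 pyridine/water and stir until oxidation is complete, normally within half an hour.
6. Destroy the remaining iodine with aqueous thiosulfate, extract with chloroform and wash with triethylammonium bicarbonate buffer.
7. Concentrate the extract, remove residual pyridine by evaporation with toluene and purify on silica using a methanol gradient in chloroform with 1% triethylamine. A final buffer wash provides the triethylammonium salt.

Because TLC alone does not establish identity, he should characterise the material before using it as a standard. The phosphorus spectrum should show a phosphodiester close to 0 ppm with no one-bond P–H splitting. The proton spectrum should retain the methoxy and silyl signals and show one hexyl group, and the mass should match.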